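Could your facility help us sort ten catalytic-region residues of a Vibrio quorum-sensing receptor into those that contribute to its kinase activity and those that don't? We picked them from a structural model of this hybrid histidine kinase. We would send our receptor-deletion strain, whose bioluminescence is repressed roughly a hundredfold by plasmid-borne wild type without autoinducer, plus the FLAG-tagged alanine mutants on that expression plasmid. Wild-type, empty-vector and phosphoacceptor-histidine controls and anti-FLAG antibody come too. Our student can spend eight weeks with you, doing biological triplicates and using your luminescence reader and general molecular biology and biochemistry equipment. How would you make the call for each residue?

Without autoinducer, the receptor drives phosphate through the relay and represses light production, so a kinase-dead mutant should be bright. The hundredfold range and the supplied controls make complete loss easy to see, and anti-FLAG blots can identify mutants that are bright merely because the protein is missing.

A dark mutant is harder to interpret. Plasmid expression may supply much more kinase than is needed for full repression, and the downstream regulatory circuit is nonlinear. A substitution could remove most catalytic activity and still leave the cells as dark as wild type. Neither triplicates nor equal band intensities would expose that saturation, so a contributing residue could be classified as dispensable. Brightness is also imperfect evidence, since these hybrid receptors have phosphatase activity and light reports the net balance of the two reactions.

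Lowering expression could improve sensitivity, but would leave that balance unresolved. The question concerns kinase activity, and eight weeks with biochemical equipment should allow it to be measured for ten mutants. Membranes from the supplied strains keep the receptor in its bilayer and avoid purification. Incubation with ATP-gamma-S, followed by alkylation and immunodetection of the thiophosphate label, offers a nonradioactive autophosphorylation assay, with the histidine mutant and empty vector defining background. Transfer to the receiver domain could drain the signal, so the assay constructs, including the reference, should all have the receiver aspartate substituted. Initial rates should be normalized to full-length FLAG signal in the same membranes, so that poor expression is not mistaken for poor catalysis.

The facility should therefore record luminescence with the original constructs, but make each call from autophosphorylation rates in three independent preparations. A reproducible reduction, with twofold as a reasonable preset threshold, marks a residue as contributing even if its cells stay dark. A rate whose uncertainty excludes that reduction marks it as making no substantial contribution to autophosphorylation. Mutants with too little membrane protein, or rates too uncertain to place, remain unclassified.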